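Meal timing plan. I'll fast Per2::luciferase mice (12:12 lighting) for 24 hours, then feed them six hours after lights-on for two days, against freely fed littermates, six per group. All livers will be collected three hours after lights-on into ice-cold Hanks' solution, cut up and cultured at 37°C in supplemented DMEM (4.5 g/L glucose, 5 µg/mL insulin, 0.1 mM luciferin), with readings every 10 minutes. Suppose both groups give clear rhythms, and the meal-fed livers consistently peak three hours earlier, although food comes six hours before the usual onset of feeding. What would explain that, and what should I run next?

The likeliest explanation is that the liver clock has advanced partway towards the new mealtime. Feeding shifts it over several cycles, while the light-entrained central clock keeps its old schedule, so three hours out of six after two meals is reasonable.

Could dissection or the insulin-containing medium have set the peaks instead? Preparation can nudge phase, but all livers are collected at the same time and handled alike. A reset strong enough to erase their previous timing would make both groups peak together. A consistent three-hour gap therefore reflects a difference established in the animals, even if absolute peak times move somewhat in culture.

Next, run a time course with the same fast followed by one, two, four and seven days of scheduled meals, each with freely fed littermates and unchanged collection and culture conditions. If the shift is simply incomplete, the advance should grow towards roughly six hours and level off. A plateau near three would mean that the liver has settled into a different alignment with this meal.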